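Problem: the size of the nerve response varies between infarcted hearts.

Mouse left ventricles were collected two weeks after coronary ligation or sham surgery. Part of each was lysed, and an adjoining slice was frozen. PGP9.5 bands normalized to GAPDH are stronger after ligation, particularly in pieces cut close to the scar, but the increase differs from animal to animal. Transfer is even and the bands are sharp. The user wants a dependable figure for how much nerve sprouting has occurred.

Likely cause: The band mostly reflects muscle. Cardiomyocytes express PGP9.5 (UCHL1) and raise it after infarction, especially near the scar, so the signal can climb while nerves disappear. Even in uninjured mice, they supply around three quarters of it. That proportion is thinly supported, and denervated or cell-specific knockout tissue is needed to check the source in your model.

Remedy: Measure fibers in the frozen slices, because changing the loading control will not help.

1. Cryosection and post-fix one piece to confirm that fibers survived freezing.
2. Stain for PGP9.5, cardiac troponin T and tyrosine hydroxylase together.
3. Match region, depth and orientation, keeping border and remote fields separate.
4. Set thresholds against myocyte staining in each group, and retain only fiber-shaped profiles outside myocytes. Avoid whole-field intensity.
5. Divide fiber area by myocardial area, average per heart, and express this relative to the sham mean. Record myocyte size, since hypertrophy lowers density.

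Verification: Claim sprouting only if the masks exclude myocytes and tyrosine hydroxylase fibers support it. Relabel the existing blots as total myocardial UCHL1.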